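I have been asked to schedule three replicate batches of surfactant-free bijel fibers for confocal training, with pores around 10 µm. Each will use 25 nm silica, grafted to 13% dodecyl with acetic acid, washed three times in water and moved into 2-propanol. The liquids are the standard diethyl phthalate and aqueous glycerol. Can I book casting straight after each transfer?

My first hesitation is that rinsed particles can bring the conditions of their last bath into a new solvent. That costs a batch when the inherited state gives a structure other than the one wanted. Here the washes end near pH 3, and anyone seeking sub-micrometer domains must raise that to 7–8 before transfer, for reasons still unexplained.

But my target is about 10 µm, which is just what this coverage gives from pH 3. I will book the three castings as proposed. Each batch gets its three washes, two exchanges into 2-propanol and a precursor with 16 wt% particles, with no time set aside for pH adjustment.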